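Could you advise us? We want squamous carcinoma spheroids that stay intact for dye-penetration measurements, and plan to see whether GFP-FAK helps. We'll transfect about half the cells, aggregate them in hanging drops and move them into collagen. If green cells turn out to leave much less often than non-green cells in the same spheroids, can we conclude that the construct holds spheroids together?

Your two groups share one environment, so treating one may change the other. Whenever the yardstick itself shifts in the treatment's direction, you underestimate the effect, and a large enough shift inverts it. Muscle researchers meet the milder version when their control mice lack one copy of the cilia gene Ift88: repair can already be impaired, so the full deletion seems less harmful.

Your yardstick is the non-green population, and after partial GFP-FAK transfection that is where most departing cells are found. Expressing cells may be acting on them, although the observations are largely qualitative and don't exclude loss of the transgene. You could end up adopting a construct that makes your spheroids shed more.

That result wouldn't support your conclusion, then, because it can arise even when transfection increases detachment. Make separate spheroids with GFP alone, at the same size and transfection efficiency. Count detached cells as a fraction of cells scored, and subtract control from test for the entire population, the green cells and the non-green cells. Adopt the construct only if whole-population detachment falls across independent transfections.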